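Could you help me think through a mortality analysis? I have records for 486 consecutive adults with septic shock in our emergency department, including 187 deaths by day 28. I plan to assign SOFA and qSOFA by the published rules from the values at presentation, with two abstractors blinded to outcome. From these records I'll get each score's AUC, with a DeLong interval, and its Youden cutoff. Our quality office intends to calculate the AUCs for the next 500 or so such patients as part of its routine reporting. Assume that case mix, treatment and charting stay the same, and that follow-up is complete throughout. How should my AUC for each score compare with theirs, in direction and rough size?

If I imagine the quality office reporting clearly lower AUCs, despite blinded abstraction and correct DeLong intervals, my first suspect is that the same 486 patients were used both to analyse the scores and to judge them. Neither blinding nor an interval would reveal overfitting. But overfitting requires something to be learned from the outcomes, and here the variables, thresholds and weights are all fixed by published rules. Each AUC simply estimates how often a patient who died outscored one who survived, with ties counted as half. I would expect essentially no optimism in that.

The Youden cutoff is chosen from the outcomes, so its sensitivity and specificity will tend to look slightly better than they will in new patients, perhaps by a few percentage points combined. However, the AUC uses every threshold and is unchanged by picking one. This would only affect the comparison if the office dichotomised the scores first, which is not the stated plan.

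I also wonder about restricted range, since everyone has septic shock and qSOFA has only four levels. That could make discrimination modest, especially for qSOFA, but with unchanged case mix it affects both cohorts equally.

That leaves sampling error. With 187 deaths and 299 survivors, and an AUC somewhere around 0.6 to 0.75, I get a rough standard error of 0.025. The office's would be similar, so the difference between the two independent estimates has a standard deviation of about 0.035.

I therefore expect your AUC for each score to be about the same as theirs, and equally likely to be higher or lower. A gap of roughly 0.02 to 0.03 would be typical, and about 95% of the time it should be within 0.07. Your AUCs need no optimism correction, although performance at the Youden cutoffs should be bootstrapped or checked in their cohort.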